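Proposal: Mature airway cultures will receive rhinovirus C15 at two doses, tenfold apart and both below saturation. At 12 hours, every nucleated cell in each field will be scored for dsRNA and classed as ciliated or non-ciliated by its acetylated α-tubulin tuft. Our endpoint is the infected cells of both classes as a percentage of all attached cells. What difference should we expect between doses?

Review: Classifying cells after injury gave me pause, because damage can erase a distinguishing feature and shift cells between categories. Rhinovirus C can strip apical tubulin from cells that remain FOXJ1-positive, so that they pass as non-ciliated. The literature is divided, and a study of cell preference should check this, using FOXJ1 for identity and scoring cilia separately.

Your endpoint, however, adds the categories together. A cell that loses its tuft still has its nucleus and dsRNA, so neither numerator nor denominator moves. Expect a larger infected percentage at the higher dose, though not necessarily tenfold larger. Keep the panel as written, apply one dsRNA threshold throughout, and report the pooled percentage for each dose.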